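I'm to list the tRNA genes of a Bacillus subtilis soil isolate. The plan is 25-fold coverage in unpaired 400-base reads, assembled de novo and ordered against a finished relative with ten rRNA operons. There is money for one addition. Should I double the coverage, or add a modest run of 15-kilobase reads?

My list will contain only what survives assembly, and survival may depend on the sequence itself. When a step consistently disfavours some sequences, feeding it more material reproduces the same omissions. In reptile blood, primers meant for the parasite Hepatozoon prefer its relatives, so a doubly infected animal can give a clean trace with no Hepatozoon in it.

Here the assembler does the favouring. Repeats longer than a read break contigs, and tRNA genes often sit in or beside repeats, so I could mistake assembly gaps for gene loss.

In E. coli K-12, this kind of pipeline keeps about 46 of 86 tRNA genes, however deep the coverage. Contig-breaking tandem arrays tend to vanish whole, and most tRNAs in rRNA operons go too. For Bacillus that is only a suspicion, which I'll check by comparing contig breaks with the relative's tRNA loci. I'll buy the long reads, which should span those loci and give nearly the full count.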